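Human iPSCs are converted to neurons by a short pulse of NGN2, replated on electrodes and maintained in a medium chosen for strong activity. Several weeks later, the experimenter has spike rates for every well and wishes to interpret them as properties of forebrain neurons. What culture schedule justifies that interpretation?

NGN2 makes neurons, but regional cues decide which kind. Therefore, pattern first, inhibiting BMP, MEK and WNT for four to six days, preferably six, before doxycycline. The young neurons remain responsive, so immediate Neurobasal Plus/B27 Plus still pushes them posterior. A week later, it barely alters their identity. It follows that you should replate in standard Neurobasal with vitamin A-free B27 and switch to Plus after seven days. Because posterior neurons also spike, verify each line at two weeks by high FOXG1 and TBR1 with low HOXA1.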